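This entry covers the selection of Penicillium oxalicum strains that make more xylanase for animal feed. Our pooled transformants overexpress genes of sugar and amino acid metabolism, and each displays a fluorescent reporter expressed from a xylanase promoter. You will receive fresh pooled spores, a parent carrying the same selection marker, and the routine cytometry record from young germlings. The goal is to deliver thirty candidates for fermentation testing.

1. Measure the parent's xylanase secretion daily and find the steep rise. Metabolic changes probably matter most then, so a germling record that matches the parent cannot rule out improved clones.
2. Induce pool and parent to that point. About 72 hours is a reasonable first attempt.
3. Digest both into protoplasts, because mature hyphae clog the sorter. Start with 10 mg/mL lysing enzymes and 1 mg/mL cellulase at 30 °C in buffer containing 1 M sorbitol, which prevents bursting.
4. Filter out debris and check fluorescence. Surface reporters can remain usable after digestion, but this procedure comes from limited Trichoderma experience and needs verifying here.
5. Sort events brighter than the parent at low pressure. If none appear, harvest later, since the engineered step may not yet be limiting.
6. Deposit about ninety protoplasts singly in minimal medium with 2% glucose and 1 M sorbitol, because perhaps only a third will recover.
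7. Assay regenerated clones beside the matched parent and random transformants. Brightness alone establishes neither secretion nor enrichment.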